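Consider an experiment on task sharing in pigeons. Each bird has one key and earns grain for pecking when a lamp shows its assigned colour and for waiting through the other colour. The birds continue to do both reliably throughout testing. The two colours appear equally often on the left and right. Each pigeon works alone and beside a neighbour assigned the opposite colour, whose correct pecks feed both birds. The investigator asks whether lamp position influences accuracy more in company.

The standard comparison suits this design. Call a trial compatible when the lamp lights on the side of the key assigned to that colour. For each bird and condition, report absolute accuracy and then subtract incompatible from compatible accuracy. Test the compatibility-by-condition interaction in a binomial mixed model with bird as a random effect.

This comparison misleads when subjects know only a two-choice task and, left with one key, peck it regardless of colour. They are then right on half the trials at either lamp position, and the solo effect disappears automatically. These pigeons reliably wait through the other colour during testing, so position is free to influence their errors. A small solo difference can be read as a real estimate, and further training is unnecessary.

An effect in lone birds would show that a neighbour is not required. An effect confined to pairs would call for a matched nonsocial control, because the neighbour could serve merely as a landmark. Published findings are inconsistent, so examine the individual birds' estimates before expecting either pattern.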